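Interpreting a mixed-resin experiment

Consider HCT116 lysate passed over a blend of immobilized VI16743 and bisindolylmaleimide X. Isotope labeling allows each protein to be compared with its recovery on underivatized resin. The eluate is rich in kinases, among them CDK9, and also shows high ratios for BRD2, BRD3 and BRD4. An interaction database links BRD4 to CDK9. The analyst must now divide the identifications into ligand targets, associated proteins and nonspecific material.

An interaction database shows how a protein could have reached a resin, but relying on it undercounts direct targets. Kinase inhibitors can also enter the acetyl-lysine pockets of bromodomains, including inhibitors that bear no evident likeness to acetyl-lysine. Both ligands in this blend belong to a chemically varied set that enriches BRD2, BRD3 and BRD4 together.

The three should therefore be classed as putative direct binders. CDK9 is expected on a broad-spectrum resin whether or not it carries BRD4. Moreover, the C-terminal motif responsible for that association is missing from BRD2 and BRD3, so the database link leaves two of the three hits unexplained.

Because support for these ligands goes no further than enrichment, indirect capture stays open until competition is done. The analyst should treat separate aliquots with increasing amounts of free ligands, a BET bromodomain inhibitor or a selective CDK9 inhibitor. Free ligands demonstrate specificity but dislodge targets and partners alike. Direct binding is supported when a protein yields to the BET inhibitor yet survives the removal of CDK9. A protein that declines alongside CDK9 under the kinase inhibitor is better classed as a partner.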